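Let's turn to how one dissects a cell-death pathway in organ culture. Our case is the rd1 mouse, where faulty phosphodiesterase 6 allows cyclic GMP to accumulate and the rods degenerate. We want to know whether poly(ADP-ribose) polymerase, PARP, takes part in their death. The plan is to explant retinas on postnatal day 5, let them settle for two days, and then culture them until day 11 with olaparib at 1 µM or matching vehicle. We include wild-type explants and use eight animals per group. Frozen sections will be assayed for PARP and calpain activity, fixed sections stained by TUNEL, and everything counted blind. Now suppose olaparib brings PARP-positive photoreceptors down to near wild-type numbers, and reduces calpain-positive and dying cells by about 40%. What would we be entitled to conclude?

Let's first put drug supply beside demand. A millilitre of 1 µM olaparib holds a nanomole. Several million retinal cells, with at most roughly a million PARP molecules each, hold around ten picomoles, so binding will not exhaust the drug. Diffusion through roughly 200 µm of tissue takes minutes to hours, against four days of treatment. With potency in the low nanomolar range, we expect strong inhibition, which fits the PARP staining.

Could olaparib instead suppress cGMP synthesis and remove the trigger? It would need to inhibit retinal guanylate cyclase substantially at 1 µM, in rods that can barely degrade cGMP. Olaparib occupies PARP's nicotinamide pocket, and we have no particular reason to expect it to block a GTP-using cyclase. That alternative is not formally excluded, but it is much less likely than the target engagement we observed.

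Next we compare timescales. TUNEL captures cells during a window of hours to perhaps a day, whereas rod loss unfolds over a week or more. Roughly 40% fewer positive cells therefore indicates less ongoing death at day 11, though those rods might still die later.

We can reasonably conclude that PARP activity contributes to rd1 photoreceptor death in these explants, and that part of the calpain activation depends on it, directly or indirectly. Because much death and calpain activity persist with PARP near baseline, PARP-independent routes probably contribute too. Lasting rescue would need later counts of surviving photoreceptors.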